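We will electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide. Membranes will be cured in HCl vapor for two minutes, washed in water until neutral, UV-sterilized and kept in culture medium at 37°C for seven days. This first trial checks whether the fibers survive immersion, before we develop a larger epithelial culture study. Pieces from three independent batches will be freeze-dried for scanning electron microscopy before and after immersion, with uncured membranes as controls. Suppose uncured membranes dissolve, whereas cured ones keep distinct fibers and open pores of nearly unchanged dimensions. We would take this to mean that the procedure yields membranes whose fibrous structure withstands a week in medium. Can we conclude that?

The microscope will show you whatever solid remains once the water has gone, so let's think about whether that could look like intact fibers if the membrane had actually failed. Freeze-drying can make pores of its own, because ice crystals push a polyvinyl alcohol gel into walls and strands. But if your fibers had merged into a gel, ice would hardly rebuild them with their original diameters and spacing in three separate batches. Dried salts and protein from the medium could add material too, but they would give crystals, crusts and blocked pores, which isn't the result you describe.

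Could real damage go unseen, then? The fibers will probably swell in medium and may shrink back on drying, so the wet pores could be narrower than they look. That would matter if you were quoting hydrated pore sizes, but a fiber that swells and stays distinct has still survived. Some poly(acrylic acid) or peptide could also leach out invisibly, whereas losing enough polymer to undo the structure should show as thinning, breaks or collapse.

I did wonder whether two minutes of acid vapor would cure only the outside. But a week at 37°C gives water ample time to reach the interior of a porous mat, and a soluble core should leave it slumped or split. And your uncured controls dissolving would show that this material doesn't simply persist without the cure.

That leaves residual glutaraldehyde and whether the peptide still supports adhesion. Both bear on the later cell work, but your present claim depends on neither, and the membranes will have been through the actual washing, sterilization and incubation you care about.

So yes, with that result you can conclude that the fibrous structure withstands a week in medium. I'd run the trial as planned.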